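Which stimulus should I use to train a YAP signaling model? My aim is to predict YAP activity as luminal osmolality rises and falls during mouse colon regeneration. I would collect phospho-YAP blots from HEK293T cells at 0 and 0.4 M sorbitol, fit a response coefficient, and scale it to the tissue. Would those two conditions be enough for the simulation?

No, because scaling down from 0.4 M could give your coefficient the wrong sign. That dose increases YAP phosphorylation in HEK293T cells. The regenerating colon's rise is only about 0.1 M in sorbitol terms, and in HeLa cells that amount produces an OXSR1-dependent decrease within 20 minutes.

Anchor the model at the tissue's dose: added sorbitol in mM is roughly injured minus uninjured osmolality in mOsm/kg. Different groups see different responses, so collect your own at 0, 0.1, 0.2 and 0.4 M, all at 20 minutes in one line with density and serum held constant. Quantify phospho-S127 relative to total YAP. Since you want to predict activity, also measure CTGF or CYR61 transcripts, which phosphorylation alone won't reliably predict.

Don't code in a switch at 0.2 M. Neither that threshold nor a reversal with dose inside one line is established. List osmotic control of YAP in the colon as a model assumption, and estimate the coefficient from your 0 and 0.1 M measurements.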